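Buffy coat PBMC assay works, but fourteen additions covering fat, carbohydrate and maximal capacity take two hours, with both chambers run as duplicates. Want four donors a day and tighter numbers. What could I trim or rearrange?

I'd stop running duplicates and put one donor in each chamber. Four donors then take two runs, or about five to six hours with washes and calibration, and your working protocol stays intact. First check that your existing duplicates agree within roughly 10%, and keep one duplicate run a week as a check.

To save time and reduce scatter, I'd make these changes:

- Count each sample twice and load a consistent amount, around 4 million cells per 2 mL, since counting errors affect every rate.
- Standardise buffy coat age and add a 10-minute wash at 120 to 200 g, because contaminating platelets respire too.
- Fix the digitonin dose in a pilot, and start FCCP at about half the usual optimum, finishing in small steps.
- Combine additions whose separate rates you don't report, such as pyruvate with glutamate or rotenone with antimycin A.
- Keep fat with low malate, about 0.1 mM, ahead of pyruvate. If you use octanoylcarnitine, 0.5 mM added after uncoupling can lower PBMC respiration, so add it early and check in a few paired runs that maximal capacity matches a chamber without it. If it's lower, measure the two separately.
- Prepare the second pair during the first run, and report flux control ratios alongside rates per cell.

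If your chambers disagree too much to drop duplicates, shorten the sequence to routine, digitonin with ADP and low malate, fat, cytochrome c, pyruvate with glutamate and 2 mM malate, succinate, FCCP and combined inhibitors. Fat oxidation is the rate after cytochrome c minus the low-malate rate. Four runs will still make a long day, so compare it with the original on a few donors before committing.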